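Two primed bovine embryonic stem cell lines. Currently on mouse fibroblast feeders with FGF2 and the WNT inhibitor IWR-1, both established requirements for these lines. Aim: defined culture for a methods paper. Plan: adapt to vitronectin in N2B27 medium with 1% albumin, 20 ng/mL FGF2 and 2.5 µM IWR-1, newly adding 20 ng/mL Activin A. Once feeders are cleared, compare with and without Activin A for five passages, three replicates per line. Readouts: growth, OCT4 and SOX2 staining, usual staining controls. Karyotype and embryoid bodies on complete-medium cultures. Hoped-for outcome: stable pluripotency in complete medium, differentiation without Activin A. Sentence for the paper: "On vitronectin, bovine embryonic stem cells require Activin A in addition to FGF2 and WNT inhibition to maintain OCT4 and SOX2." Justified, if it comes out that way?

The comparison removes one ingredient from an otherwise identical medium after the feeders are gone, so residual feeder activin should not confuse it. Five passages should expose a gradual decline, and staining alongside growth lets me separate loss of identity from slower proliferation. Karyotypes and embryoid bodies address whether complete medium has selected grossly abnormal cells or ones unable to differentiate.

Could adaptation in Activin A create the dependence? Possibly, but I am describing maintenance of cultures established by this protocol, and withdrawal tests exactly that. Albumin might carry some related activity, but that would tend to mask a requirement, so it would not explain the hoped-for result. The Activin A claim would hold for these two lines.

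The sentence says more, though. "On vitronectin" and "in addition to FGF2 and WNT inhibition" tell a reader that all three are required there. Two of those requirements were established on feeders, and both ingredients are present in every planned arm. I need to know whether the reasons for them survive the move.

Feeders secrete WNT ligands, among other signals. IWR-1 may be needed partly to counter that input, in which case removing the feeders could make it dispensable. Alternatively, the stem cells may make enough WNT themselves to keep needing it. FGF2 acts on the stem cells, but also on fibroblasts, where it can promote production of supportive factors including activin. Supplying Activin A directly could replace that part of its job. I would not be surprised if both remained necessary, but the planned results would look identical if either had become redundant. In a methods paper defining a medium, readers will take that as a tested claim.

Testing it needs only two more arms in an experiment already being run, using the same cells and readouts.

So the sentence is not justified by the current design, even with the hoped-for outcome. I would add one arm without FGF2 and one without IWR-1, each retaining Activin A, in both lines with three replicates over five passages. I would then name as required only those components whose removal causes loss of OCT4 and SOX2.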